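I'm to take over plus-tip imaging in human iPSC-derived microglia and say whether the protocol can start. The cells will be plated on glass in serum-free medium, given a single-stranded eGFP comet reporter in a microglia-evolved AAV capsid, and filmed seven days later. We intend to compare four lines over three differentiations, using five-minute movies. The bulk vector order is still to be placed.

Nothing in the protocol ties the delivery choices to these particular cells. They look inherited from general lore about the lineage. Lore of that sort blurs differences between reagents and culture conditions, and it protects itself, because a generous wait followed by success appears to confirm that the wait was needed.

If I see comets on day seven, I'll credit the special capsid and the week without having tested either. Across twelve runs, that could be a lot of idle incubation.

I know of one nearby exception. Neonatal mouse microglia in serum can express single-stranded CBh vectors in plain AAV-DJ within two days, at a low, uniform level suited to tracking and with no detectable inflammatory marker response. Even there, labs disagree and nobody knows the mechanism. My cells are human and serum-free, so I have grounds for a pilot and no more. The evolved capsid may well be right.

I'll hold the bulk order and test small aliquots on one line. AAV-DJ goes on at 5 × 10^4 genomes per cell and threefold either side, next to the planned vector. On days two, four and seven I'll count fluorescent cells and try tracking. I'll also compare IL1B and PTGS2 with untreated and LPS-treated wells. Then I'll adopt the earliest day and lowest dose giving discrete comets on a quiet baseline, keeping the specialized capsid if DJ fails.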